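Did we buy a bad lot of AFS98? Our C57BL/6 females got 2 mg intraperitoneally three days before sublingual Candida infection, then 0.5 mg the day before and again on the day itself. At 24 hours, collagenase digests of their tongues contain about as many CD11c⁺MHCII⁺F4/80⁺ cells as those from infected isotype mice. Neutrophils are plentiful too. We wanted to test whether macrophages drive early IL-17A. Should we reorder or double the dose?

Best answer: Do neither yet, because working antibody can give this picture. Despite its effects elsewhere, four days of AFS98 leaves the infected tongue's Langerin⁻ macrophage-like cells at roughly normal numbers. It mainly eliminates Langerin⁺ dendritic cells, which your digest may have left in the epithelium.

Next time, remove the muscle and digest minced tissue in trypsin (1 mg/ml), collagenase IV (2.4 mg/ml) and DNase I at 37°C for 45 minutes. Filter and stain without a gradient. Plot Langerin against CD11b within live CD45⁺CD11c⁺MHCII⁺ cells, and identify recruited monocytes with Ly6C and CCR2. CD64 will not settle lineage, as the Langerin⁺ cells express it strongly.

Your lot is active if bead-based Langerin⁺ counts fall far below those of infected isotype mice. Confirm this on epithelial sheets. Also include uninfected mice with and without antibody, since the evidence for macrophage sparing is modest and recruitment could cover a partial loss.

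If IL-17A drops, suspect the missing dendritic cells first, while allowing that blockade may affect how the survivors function.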